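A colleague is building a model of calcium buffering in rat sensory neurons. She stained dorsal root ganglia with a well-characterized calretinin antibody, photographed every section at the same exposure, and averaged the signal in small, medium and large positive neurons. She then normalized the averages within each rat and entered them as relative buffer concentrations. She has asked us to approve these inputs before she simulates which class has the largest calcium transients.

The inputs need one more experiment. An antibody can identify the right neurons while underreporting their protein in one size class, perhaps because its epitope is less accessible there. Normalizing within rats preserves that error, and the model would turn it into a physiological prediction. How common such errors are is unknown.

She should co-stain ganglia from several rats with an antibody from a different host, preferably recognizing another part of calretinin. This needs titration, single-antibody competition controls and a dye swap. Using outlines from an independent marker, she should obtain both background-subtracted means for each clearly labeled neuron, divide each by its field median, and take log2 of their ratio. Plotted against soma size, this value should stay flat. A shift of one unit means that her relative inputs differ twofold depending on the reagent.

She should then run the model separately with each antibody's values, treating rats as replicates. The prediction is supported if its direction holds and the runs differ little relative to the effect. Otherwise, she needs an independent measurement, such as mass spectrometry of sorted neurons, before choosing concentrations.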